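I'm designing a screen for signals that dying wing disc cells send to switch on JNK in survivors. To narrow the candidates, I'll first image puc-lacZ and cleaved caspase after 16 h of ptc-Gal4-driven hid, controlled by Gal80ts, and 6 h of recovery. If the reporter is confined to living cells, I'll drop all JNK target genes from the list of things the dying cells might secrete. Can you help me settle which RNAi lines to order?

Keep the JNK targets for now, because your imaging schedule would eliminate them on inadequate grounds. After that long pulse, puc-lacZ is up in survivors and strongly reduced in dying cells. After a short pulse with recovery, dying cells express it too.

Before ordering, grow a second batch at 18 °C, give it 6 h at 30 °C, and dissect after another 6 h at 18 °C. Expect a smaller ablation. Stain it alongside your 16 h discs and equally shifted discs without hid. Include some fixed right at the end of the short pulse, although these will show caspase activity with little reporter induction and can't replace the recovered sample.

Outline the driver domain with GFP as well. The labeled survivors sit within it and have had their own exposure to Hid, so their staining doesn't establish the signal your screen assumes.

If the schedules agree, keep yours, but treat the negative as applying only to those times. If dying cells are labeled on either one, order the JNK target lines, and follow up any difference with a time course.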